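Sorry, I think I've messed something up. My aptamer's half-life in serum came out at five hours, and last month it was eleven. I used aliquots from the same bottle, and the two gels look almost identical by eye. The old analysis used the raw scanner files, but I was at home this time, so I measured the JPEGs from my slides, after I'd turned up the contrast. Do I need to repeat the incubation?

Probably not. Contrast adjustment and JPEG conversion distort band intensities, and losing faint late bands would shorten the apparent half-life. Your experiment is very likely fine.

1. Reanalyze this month's raw scanner file with last month's band boxes, background subtraction and fit, checking that no bands are saturated.
2. If you get near eleven hours, use that value and discard the JPEG result. A difference of 20 to 30% between runs is ordinary.
3. If it stays near five, analyze both raw files side by side, checking the entered times and time zero normalization.

Repeat the incubation only if the gap survives that, or the raw file is lost and you can't rescan. For working at home, keep a copy of the original 16-bit files, which Fiji can measure.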